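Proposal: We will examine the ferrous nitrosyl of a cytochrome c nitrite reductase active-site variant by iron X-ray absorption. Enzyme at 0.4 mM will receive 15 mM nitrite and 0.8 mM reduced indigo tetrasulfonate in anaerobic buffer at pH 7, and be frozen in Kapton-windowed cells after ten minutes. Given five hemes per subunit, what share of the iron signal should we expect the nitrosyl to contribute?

Review: The target is a dissociable adduct, sustained by a reagent in only twofold excess. Adducts of that kind consume their supply by repeatedly breaking and re-forming, after which nothing offsets the breakage. A bulk measurement then averages filled and vacant sites.

If this variant loses NO, turnover will deplete the dye, and the ideal 20% share could drop to 7–10%. That is an extrapolation from more dilute EPR samples and needs checking. Early freezing may cut it further: formation can have a half-life near 30 minutes, probably set by proximal ligand dissociation, and ten minutes completes only a fifth of such a phase. A fit assuming 20% would understate the structural change.

I recommend shifting the binding equilibrium toward the nitrosyl with excess NO donor after reduction. Start from 30 minutes with dye, followed by about 30 equivalents of DEANO (12 mM here) and 60 minutes capped. These values come from work at 60 µM enzyme, so check the pH after adding the alkaline stock, and watch for bubbles, since this dose can exceed NO's solubility. Count spins by EPR in portions frozen before and after treatment, and assume a 20% share only if the treated one approaches one spin per subunit.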